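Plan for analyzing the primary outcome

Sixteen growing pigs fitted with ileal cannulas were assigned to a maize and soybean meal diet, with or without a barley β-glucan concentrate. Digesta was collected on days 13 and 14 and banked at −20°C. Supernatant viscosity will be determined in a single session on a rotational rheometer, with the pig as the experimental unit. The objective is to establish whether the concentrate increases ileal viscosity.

A quick reading after thawing could show no difference even if the concentrate thickens digesta tenfold or more, because freezing can obscure virtually all of β-glucan's contribution.

We will therefore split each supernatant, heat one portion sealed at 80°C for 10 minutes, then mix and cool it. Both portions will be measured under identical conditions and reported. Heating also thickens controls, so the primary contrast will subtract heated control values from heated concentrate values.

This estimates recoverable thickening. Whether it matches gut viscosity remains untested and would need checking against fresh collections.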